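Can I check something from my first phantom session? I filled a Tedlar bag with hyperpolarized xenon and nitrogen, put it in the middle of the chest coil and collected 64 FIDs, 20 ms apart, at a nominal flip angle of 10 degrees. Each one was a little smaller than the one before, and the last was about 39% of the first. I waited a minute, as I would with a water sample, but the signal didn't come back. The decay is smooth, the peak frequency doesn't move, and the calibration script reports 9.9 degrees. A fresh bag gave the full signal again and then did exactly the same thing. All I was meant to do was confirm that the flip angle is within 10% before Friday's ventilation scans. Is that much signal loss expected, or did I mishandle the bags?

That loss is exactly what you should see, and you handled the bags fine. Each pulse leaves a fraction cos(flip angle) of the longitudinal magnetization. Your last FID follows 63 earlier pulses, and cos(9.9°) to the power of 63 is 0.39. The measured angle is 1% below nominal, comfortably within your 10% limit.

Water recovers because the magnet rebuilds its polarization. Your xenon was polarized far above thermal equilibrium, so it relaxes toward a level too small to see here. Whatever the pulses use is gone, and waiting only loses more.

Record the 9.9 degrees along with the transmit setting, frequency and coil setup, and your phantom check is done. A chest loads the coil more than a bag does, so unless you used a loading phantom, the same voltage will usually give a smaller angle in a person. Use your site's usual subject calibration or loaded setting on Friday.

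Since every pulse spends signal, make sure no automatic xenon prescan runs on the imaging dose, and leave the bag in its holding field until you are ready.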